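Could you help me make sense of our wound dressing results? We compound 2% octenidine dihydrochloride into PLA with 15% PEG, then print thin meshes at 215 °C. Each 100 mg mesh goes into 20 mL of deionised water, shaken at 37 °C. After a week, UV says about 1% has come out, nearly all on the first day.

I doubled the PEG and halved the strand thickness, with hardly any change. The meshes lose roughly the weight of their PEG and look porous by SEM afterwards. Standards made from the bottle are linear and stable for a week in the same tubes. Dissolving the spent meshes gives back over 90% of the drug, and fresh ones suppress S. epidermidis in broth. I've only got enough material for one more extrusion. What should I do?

Save the extrusion and change the release medium first. My best bet is that printing has left the octenidine poorly water-soluble though still active. This can happen near 220 °C, possibly through loss of HCl, but needs checking at your temperature. Alternatively, it is binding to PLA's carboxylate end groups, with no ions to displace it, or is dissolved in the glassy PLA, out of reach of the pores.

Each would explain why the PEG leaves while the drug stays, and your standards only test unheated drug. The broth result hints that broth frees the drug, but does not prove it: 1% release gives about 1 µg/mL in your setup, already around inhibitory levels.

1. Heat a little drug to mimic your compounding and printing. Compare its solubility with unheated powder at 37 °C in water and 2 wt% Tween 20.

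2. Cut spent meshes into 20 mg pieces and shake at 37 °C in 4 mL of 2 wt% Tween 20, water, 0.9% saline, 100 mM acetate at pH 5, or 30% ethanol, ideally in triplicate. Use more Tween solution if it cannot dissolve three times the load of heated drug. Read near 281 nm at 4, 24 and 72 hours. Include blanks and standards in each medium, checking that the standards stay dissolved.

3. Put rinsed spent mesh into fresh inoculated broth, with drug-free mesh as a control if available. Also test broth that was incubated with spent mesh, removing the mesh before inoculating. Inhibition there shows that active drug is still coming out, beyond any contact killing.

4. If Tween, saline, acetate or broth frees the drug, keep the formulation. Repeat the curve on fresh meshes in that medium and in simulated wound fluid, replacing them daily, since Tween probably overstates delivery to a wound. Protein interferes with UV, so use HPLC or measure the drug left in the meshes.

5. If only ethanol works, or nothing does, the drug is probably trapped in the PLA, and more PEG is unlikely to help. Try soaking a leached, porous mesh in 1% octenidine in ethanol, then drying it and measuring release. Expect a faster, shorter delivery.

Spend the last extrusion on whichever route works: your original formulation if the medium was responsible, or plain PLA/PEG for loading after printing if the drug was trapped.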